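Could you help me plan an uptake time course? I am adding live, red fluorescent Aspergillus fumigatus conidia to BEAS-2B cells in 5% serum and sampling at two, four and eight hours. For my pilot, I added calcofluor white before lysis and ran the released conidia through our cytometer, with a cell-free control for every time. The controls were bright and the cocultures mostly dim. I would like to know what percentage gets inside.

Build the time course around confocal imaging. Epithelial coculture can make external conidia stain faintly, so your bright controls cannot establish that the dim ones entered, and true uptake may be far lower.

Keep serum constant, fix at each time, and label membranes with green wheat germ agglutinin (5 µg/mL, 30 minutes). Take z-stacks spanning the cells, and use orthogonal views to identify conidia wholly within the boundary. Score 100–200 cell-associated conidia per well in triplicate wells, across three independent experiments. Report internal conidia as a percentage of internal plus surface-bound conidia.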